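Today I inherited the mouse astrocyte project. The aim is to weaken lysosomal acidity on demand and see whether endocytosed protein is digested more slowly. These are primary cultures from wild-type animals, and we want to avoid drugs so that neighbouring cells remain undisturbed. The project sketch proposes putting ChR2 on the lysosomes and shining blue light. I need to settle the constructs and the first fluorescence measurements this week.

I cannot infer the pH change from what a channel conducts. These astrocytes should have active V-ATPase, and under that condition ChR2 acidifies HEK293T lysosomes and increases degradation. It only drains acidity when the pump is inhibited. Following the sketch could give me the opposite of the intended treatment.

I will order mCherry-tagged lysosomal NpHR3.0 instead, since this chloride pump raises pH without drugs, and pair it with lysosomal pHluorin. I will drive it at 594 nm while imaging with weak 488 nm light, looking for brightening over one to three minutes. My readout will be F/F0, the background-subtracted signal divided by its value before stimulation. I want the lowest effective power, with no change in illuminated cells carrying just the tag and reporter.

These directions come from a single cell line, so I must verify them in astrocytes. If they surprise me, I will repeat with bafilomycin, where a reversal would implicate V-ATPase. Only then will I measure DQ-BSA digestion, which I expect to fall.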